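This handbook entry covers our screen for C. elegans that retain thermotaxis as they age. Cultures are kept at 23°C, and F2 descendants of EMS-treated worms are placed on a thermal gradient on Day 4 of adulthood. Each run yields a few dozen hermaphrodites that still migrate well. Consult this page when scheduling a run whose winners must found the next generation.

1. Bleach gravid F1 and plate the eggs on seeded, drug-free NGM. This sets hour zero.
2. At hour 48, transfer to 25 µM FUdR. Do not skip this to protect fertility. Although the drug stops eggs hatching, a short exposure can increase what old hermaphrodites later produce when mated.
3. At hour 72, wash onto seeded plates without drug. Withdrawal matters because longer treatment has no established benefit.
4. At hour 144, select without sodium azide, since these animals must go on to breed.
5. Pool the winners with unmutagenized Day 1 males. Their self-sperm are largely spent, so they need mating as well as the pulse.
6. Repeat the pulse and selection on their F2, where recessive mutations can be homozygous again.

The fertility gain rests on little evidence, and its mechanism is unknown. Before a large run, test wild type with and without the pulse, each with and without males. Use viable offspring per hermaphrodite and the fraction breeding to set your collection target. The pulse may confound germline or DNA replication phenotypes.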